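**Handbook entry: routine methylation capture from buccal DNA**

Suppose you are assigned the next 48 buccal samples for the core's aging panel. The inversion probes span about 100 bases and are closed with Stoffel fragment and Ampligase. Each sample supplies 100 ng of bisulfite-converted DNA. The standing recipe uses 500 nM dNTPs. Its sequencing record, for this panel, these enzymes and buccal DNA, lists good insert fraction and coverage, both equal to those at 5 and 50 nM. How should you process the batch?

Run the batch with the standing recipe, including its 500 nM dNTPs. In this type of capture, that concentration can reduce the share of reads carrying inserts relative to 5–50 nM. The effect differs among labs, and a local sequencing comparison is what decides the matter. The core's record already supplies that comparison for the same probes, enzymes and material, so no further titration is needed.

1. Combine 100 ng of converted DNA with 25 pM of each probe in 16 µL of 0.85× Ampligase buffer. Use the full input, because scant DNA lowers the insert fraction.
2. Heat at 98 °C for 3 minutes and at 85 °C for 30 minutes. This separates the strands before the probes bind.
3. Hybridize for one hour at 54 °C and another at 50 °C, allowing both arms of each probe to anneal.
4. Bring the volume to 25 µL with preheated fill mix, giving 500 nM dNTPs. The other components are 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The polymerase copies the gap, and the ligase seals it.
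5. Incubate for 16 hours at 50 °C. A much shorter or hotter reaction can sacrifice a large part of the useful reads.
6. Purify with 1.8× AMPure beads to remove the reaction components.
7. Digest with exonucleases I and III. These remove linear DNA and leave closed circles as the PCR template.
8. Amplify, index and sequence as usual. Set aside reads with fewer than five bases between the arms, since they are empty and say nothing about methylation.
9. Report methylation together with read depth for each target, so that users can see which values are well supported. Enter the standing recipe on the batch sheet and release the results in the normal way.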